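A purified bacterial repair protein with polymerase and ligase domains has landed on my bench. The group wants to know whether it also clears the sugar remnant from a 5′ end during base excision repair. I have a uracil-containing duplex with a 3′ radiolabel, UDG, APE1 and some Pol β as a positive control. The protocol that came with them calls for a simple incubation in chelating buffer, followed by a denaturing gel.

What would an empty lane mean? Incision leaves a missing nucleotide beside the 5′-deoxyribose phosphate (dRP). Pol β works there directly, but *Bacillus subtilis* LigD needs that position filled. Although lyase chemistry requires no metal, filling requires both metal and nucleotide. This protocol could therefore silence my protein while the control looks perfect. The requirement is known only from endpoint gels on one enzyme, so I should let two substrates decide.

The first is the UDG/APE1 product. I will give it about 0.6 mM MnCl₂, avoid excess EDTA, and split it between no nucleotide, 10 µM templated dNTP and 10 µM templated NTP. Free ddNTP is a poor substitute because LigD barely inserts it.

The second arrives already filled. Two neighbouring oligos pair with the entire template, and the 3′-labelled downstream one carries an additional unpaired, 5′-phosphorylated deoxyuridine. Treatment with UDG alone leaves dRP hanging from a nick. This gets no nucleotide, with or without manganese.

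I will begin with 60 nM protein and 0.5–1 nM DNA for half an hour at 30°C, stabilise on ice with 100 mM fresh NaBH₄, and separate on 20% urea-PAGE.

Ligases can purify already adenylated, so product may move onward without ATP. My released fraction is therefore (5′-phosphate + adenylated + ligated)/(those three + remaining dRP), corrected for uncut DNA and spontaneous loss using enzyme-free lanes.

Two checks remain. Sealed DNA from an unreduced aliquot should withstand alkali, whereas ligation straight onto dRP would leave a labile site. A borohydride-trapped adduct, made on whichever substrate works, should also shift when I remove the protein's tag. I cannot rely on a ligase-dead mutant as a negative, since its lyase may be intact.

If release appears only with templated nucleotide or the ready-made nick, I will conclude that my protein needs filling first.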